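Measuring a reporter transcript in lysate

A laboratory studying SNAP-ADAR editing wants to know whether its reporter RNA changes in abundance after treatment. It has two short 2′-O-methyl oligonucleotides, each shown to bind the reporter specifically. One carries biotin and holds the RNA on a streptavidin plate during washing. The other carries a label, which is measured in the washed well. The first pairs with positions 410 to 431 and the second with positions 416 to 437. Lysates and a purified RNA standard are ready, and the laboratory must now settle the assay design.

Whether two oligonucleotides can share a binding site depends on what each must accomplish. Short SNAP-ADAR guides in living cells appear to bind, edit and dissociate. Because the edit outlasts the visit, assuming that such guides exclude each other can prompt needless redesign, and the sensible first attempt is to deliver them together.

In the plate assay, however, a signal survives washing only if one RNA molecule holds both probes. These probes share sixteen nucleotides, leaving only six for the second probe once the first is fully paired. The conventional rule that sandwich probes need separate sites therefore applies, and the assay is developed in the usual way.

1. Retain the capture probe, provided that its site contains no edited base. Editing within either site could change binding and be mistaken for a change in abundance.
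2. Move the detection probe to an accessible, unedited region outside positions 410 to 431. Keeping it fairly close reduces losses from RNA breakage between the sites.
3. Check that the new probe is specific, remains bound at the wash temperature and does not pair with the capture probe.
4. Hybridize both probes with serial dilutions of the standard, prepared in lysate lacking the reporter. Capture the complexes, wash and read the label. Include wells without target and wells without capture probe to assess background.
5. Subtract the blank and fit the linear range as signal = slope × amount + intercept.
6. Assay the samples at two dilutions. Calculate amount as (signal − intercept)/slope, correct for dilution and normalize to cell input. Agreement between dilutions and recovery of a known spike show whether the lysate interferes.

Changing the order of addition cannot rescue the original pair. A detection probe that displaced the capture probe would simply be washed away with the RNA.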